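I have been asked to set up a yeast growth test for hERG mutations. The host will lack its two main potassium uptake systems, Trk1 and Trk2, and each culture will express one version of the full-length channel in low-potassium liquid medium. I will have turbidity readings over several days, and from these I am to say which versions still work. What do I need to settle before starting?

I need to settle how low "low potassium" should be. Normal hERG gives growth at 5 and 10 mM KCl and none beneath 2 mM, so a stringent 1 mM selection would hide a good channel. I can't simply copy those values, as they derive from one strain and aren't consistent across labs.

I'll first grow normal hERG and empty vector across a KCl range, with replicates, in our host and medium. I'll judge mutations only where the two consistently part ways and a nonconducting channel that reaches the surface fails to support growth.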